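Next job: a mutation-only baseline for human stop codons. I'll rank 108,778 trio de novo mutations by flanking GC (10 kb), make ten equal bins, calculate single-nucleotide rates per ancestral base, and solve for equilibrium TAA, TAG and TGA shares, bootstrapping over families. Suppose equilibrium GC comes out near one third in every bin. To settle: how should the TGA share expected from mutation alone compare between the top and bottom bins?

With the same equilibrium GC, the top and bottom bins should have about the same TGA share. At one third GC, G is half as frequent as A, giving roughly 50% TAA, 25% TAG and 25% TGA.

Could ignoring fast CpG mutation upset this, given that it turns CGA into TGA? That change creates a premature stop from an arginine codon, whereas my baseline concerns exchanges among existing stops, through TAA. None of the three contains a CpG or can form one with a neighbouring base, so those exchanges get no CpG boost in any bin. The flat expectation holds, with TGA near a quarter at both extremes.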